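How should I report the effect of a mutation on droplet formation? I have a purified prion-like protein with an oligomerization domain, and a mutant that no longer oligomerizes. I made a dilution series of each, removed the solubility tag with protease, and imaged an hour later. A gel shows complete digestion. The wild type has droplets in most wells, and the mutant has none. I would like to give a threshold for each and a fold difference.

Best answer: Incubate both series, sealed, for at least 12 hours, and compare them at the same late time. Weakly interacting prion-like proteins can stay clear for 10 to 12 hours after complete cleavage, even at concentrations that eventually form droplets. Scoring at one hour can therefore exaggerate the mutation's effect or make the mutant seem unable to condense.

Your present images support only this statement: "No mutant droplets had appeared by one hour, and its threshold is undetermined." Don't give a lower bound or a minimum fold difference, because the threshold may lie among the concentrations that looked clear.

If your wells have stayed sealed, reimage them. Otherwise, repeat the experiment as follows.

1. Concentrate the mutant with its tag on, and extend its series to at least 300 µM if you can.
2. Add protease, seal the chambers immediately, and hold the temperature constant. Evaporation would otherwise raise the concentrations overnight. Confirm cleavage in separate aliquots.
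3. Image both proteins at a common time of 12 hours or more, set by the slower one. Use earlier pictures only for kinetics.
4. Look again at about 24 hours, and wait longer if the lowest concentration with droplets is still falling. Check that the objects are round droplets and not fibrils or aggregates.
5. Bracket each threshold between the highest clear concentration and the lowest with droplets, stating the time, temperature and buffer. Call it apparent unless you have shown equilibrium, for example by a stable supernatant concentration that is independent of total protein.

The delay probably reflects slow nucleation, although that is an inference. The 12-hour figure rests on one family of constructs and doesn't guarantee equilibrium, so let your later images tell you whether it was enough.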